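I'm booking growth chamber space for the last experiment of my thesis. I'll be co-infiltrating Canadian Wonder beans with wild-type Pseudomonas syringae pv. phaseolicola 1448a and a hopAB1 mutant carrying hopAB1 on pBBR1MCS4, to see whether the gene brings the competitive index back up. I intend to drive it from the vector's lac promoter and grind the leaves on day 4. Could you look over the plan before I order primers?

Harvesting when the defect first shows is the standard choice, but here it makes a good plasmid look useless. With this mutant, vector and host, expect no rescue on day 4 and only partial rescue, at most, on day 7. Much or all of the lost competitiveness returns by day 14.

Design your primers to include the native promoter and ribosome-binding site. Limited bench experience suggests that lac fails to rescue some effectors even late.

Prepare two 1:1 mixtures with wild type, one containing the complemented mutant and one the mutant with empty vector, at 5×10^4 cfu/ml in 10 mM MgCl2. Plate the inocula and infiltrate 200 µl per leaf. On days 4, 7 and 14, grind five 10-mm discs per replicate in 1 ml of the same solution, and plate with and without mutant selection. Divide output ratios by input ratios. Rescue means a significantly higher index than the empty-vector control, since reaching 1 can happen without the gene.

Book the chamber through day 14 after infiltration, for two runs with three replicates per harvest.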